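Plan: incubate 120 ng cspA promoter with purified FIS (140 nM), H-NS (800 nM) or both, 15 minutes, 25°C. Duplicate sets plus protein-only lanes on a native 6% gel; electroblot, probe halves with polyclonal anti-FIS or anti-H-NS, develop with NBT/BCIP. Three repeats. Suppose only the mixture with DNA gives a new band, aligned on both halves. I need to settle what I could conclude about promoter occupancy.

The colour reports where each antibody finds protein, so the question is whether FIS and H-NS could reach the same position without sharing a DNA molecule. If they bound only separate molecules, you would expect the mixture to reproduce the bands in the single-protein DNA lanes. Two separate complexes would both have to move to the same new position to fool you. Competition could alter their loading and mobility, but that coincidence is unlikely for a discrete, reproducible band.

Free protein, a DNA-independent FIS/H-NS complex or antibody cross-reaction could also give matching signals. Your protein-only lanes, including the mixture, address the first two, since the band requires DNA. Cross-reaction strong enough to matter would show as anti-FIS staining of the H-NS-only complex, or the reverse, and your duplicate sets test that directly.

With those lanes clean, you can conclude that FIS and H-NS can occupy the same cspA promoter fragment simultaneously under these conditions, so their binding is not mutually exclusive. The blot does not give stoichiometry, the fraction of DNA occupied, cooperativity or occupancy in cells. Footprinting would be the next step if you need to know where each protein sits.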